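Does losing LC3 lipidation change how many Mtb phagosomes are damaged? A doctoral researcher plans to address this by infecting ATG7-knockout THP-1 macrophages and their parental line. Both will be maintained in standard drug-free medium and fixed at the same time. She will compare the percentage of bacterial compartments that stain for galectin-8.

**1. When does galectin-8 give a false impression of intact phagosomes?**

It does so in Mtb-infected human macrophages exposed to 50 μM BAPTA-AM. The chelator blocks its recruitment while membranes go on being damaged, and damage must then be read from a galectin-3 co-stain.

**2. Does that concern apply to her comparison?**

No. Her cultures are drug-free, so there is no chelator to suppress the Ca²⁺ signal at the phagosome. Deleting ATG7 prevents LC3 lipidation, but galectin-8 is still recruited without it. The marker therefore works in both lines. Replacing it with galectin-3 would sacrifice sensitivity, because galectin-3 detects fewer phagosomes when no chelator is present.

**3. What should she measure and conclude?**

She should apply one staining protocol and one positivity threshold to both lines, score coded images, and compare percentages across independent infections. She should proceed with galectin-8, taking a higher percentage to mean that more of that line's phagosomes are damaged at the time of fixation.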